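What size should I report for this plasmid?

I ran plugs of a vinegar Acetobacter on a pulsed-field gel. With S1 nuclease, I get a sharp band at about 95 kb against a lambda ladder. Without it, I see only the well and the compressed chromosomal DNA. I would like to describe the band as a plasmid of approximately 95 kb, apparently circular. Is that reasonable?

Yes. The reading becomes ambiguous when a band occupies the same position with and without S1, because a circle released from the well can hide on top of a plasmid that was already migrating. Your untreated lane has no plasmid band, so that cannot be happening here.

A band appearing only after S1 is the ordinary behavior of a large circle that has been opened, and your linear ladder is the right standard. Report approximately 95 kb, apparently circular. Just avoid claiming exactly one plasmid, since two circles of similar length could still share a band.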